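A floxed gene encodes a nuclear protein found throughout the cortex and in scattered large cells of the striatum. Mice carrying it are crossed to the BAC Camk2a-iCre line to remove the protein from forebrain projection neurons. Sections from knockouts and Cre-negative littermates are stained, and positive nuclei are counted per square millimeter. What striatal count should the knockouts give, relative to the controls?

Begin with how a nucleus turns negative. Cre excises the gene, and the existing protein decays. Excision is permanent, so the count reflects every cell that ever made enough Cre, whatever its adult CaMKIIα staining.

Scattered large striatal cells are often cholinergic interneurons, which this driver is reputed to spare. In fact, expect it to reach about four fifths of them. They form under 2% of striatal neurons, so they are easily missed among recombined spiny neurons.

1. Let N be the density of positive nuclei in controls.
2. Co-stain controls for choline acetyltransferase (ChAT). If a fraction f of positive nuclei are cholinergic, their density is Nf. Also record what share of cholinergic cells carry the protein.
3. Cross your exact driver to a Cre reporter. Let r be the fraction of ChAT-positive cells labeled.
4. If the gene recombines like the reporter and its protein has cleared, Nfr nuclei become negative.
5. If other expressing cells are spared, N − Nfr remain. Dividing by N gives **knockout/control = 1 − f × r**.

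The result depends above all on r. With f near 1, assuming r = 0 predicts no change, whereas r = 0.8 leaves only a fifth of the nuclei.

Compare this prediction with counts from matched sections, allowing for loci that recombine more or less readily than the reporter. Since a dead cell also removes a nucleus, count ChAT-positive cells separately. Unchanged density indicates deletion in living neurons, while lower density suggests cell loss or reduced ChAT expression. If both cortex and interneurons lose the protein, either could produce a phenotype.

The value 0.8 rests on limited evidence from the rostral dorsal striatum of young mice of this line, so substitute your own r from step 3.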